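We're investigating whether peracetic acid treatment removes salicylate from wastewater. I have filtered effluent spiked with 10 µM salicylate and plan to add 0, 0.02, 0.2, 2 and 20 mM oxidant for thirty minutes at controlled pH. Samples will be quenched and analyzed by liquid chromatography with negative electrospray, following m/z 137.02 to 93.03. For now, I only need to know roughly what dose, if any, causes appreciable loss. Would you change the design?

Your tenfold spacing suits this question. These two chemicals do call for closely spaced concentrations when peracetic acid is sprayed with norharmane for MALDI imaging. In that setting, signal tracks crystal quality on tissue, and a narrow improvement near 5 mM can vanish between test points. Your samples enter the instrument as quenched liquids, so no matrix crystals form and that concern does not apply.

Run three independent reactions at each dose, with matched temperature and contact time. Confirm that the quencher handles the highest dose, including the hydrogen peroxide present in peracetic acid stocks. Add deuterated salicylate after quenching, and calibrate the peak area ratio in similarly quenched effluent. Include an unspiked blank and a control in which the oxidant is quenched before salicylate is added.

Calculate the fraction removed as one minus the treated concentration divided by the untreated concentration, and plot it against log dose. If appreciable loss begins between two levels, you have your rough answer. Add intermediate doses only if you later need a more precise figure.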